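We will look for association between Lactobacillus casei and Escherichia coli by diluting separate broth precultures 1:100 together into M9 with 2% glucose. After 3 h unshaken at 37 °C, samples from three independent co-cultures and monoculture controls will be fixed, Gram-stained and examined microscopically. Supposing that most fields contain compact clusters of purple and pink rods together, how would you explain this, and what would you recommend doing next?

Let's ask where these cells could have met, in the tube or on the slide. Drying a smear can sweep bacteria together, and fixation then holds them there. To explain our result, though, it would have to pack both species into compact groups across most fields in three independent cultures. After a hundredfold dilution and only 3 h, we have roughly tens of millions of cells per ml, which makes a fairly thin smear. Drying mainly produces crowded rims and loose patches, and it should affect the monocultures too. Provided those are mostly dispersed, preparation is an unlikely explanation.

Could the pink rods simply be L. casei that lost their stain? Old or overdecolourised lactobacilli can look pink, but we would see that in the L. casei monoculture, and E. coli rods are usually shorter and plumper. Our existing controls largely settle this.

The likeliest reading is therefore that the two species coaggregate in the medium, probably through surface proteins, fimbriae or polysaccharides. Three hours is ample for adhesion, although the images alone don't establish cross-feeding or any benefit.

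Next, we would examine gently sampled live wet mounts by phase contrast, ideally with the species distinguished fluorescently, and measure cluster size and composition from the moment of mixing. We would compare settling of the mixture with monocultures at matched total density. Then we would test washed cells, added mannose and an E. coli fimH mutant, asking whether type 1 fimbriae provide the attachment.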